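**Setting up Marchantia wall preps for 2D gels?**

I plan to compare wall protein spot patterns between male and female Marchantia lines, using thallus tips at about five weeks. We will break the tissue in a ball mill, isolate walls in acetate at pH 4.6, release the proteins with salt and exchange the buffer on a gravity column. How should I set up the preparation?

**Best answer:** Wall extracts from tips this old can go almost black even with DTT, and a 10DG column won't clear them. Act at the milling step. Having 10 mM TCEP, 20 mM DTT and PVPP (polyvinylpolypyrrolidone, try 1%) together in the buffer before the tissue breaks gives usable, light brown extracts.

Pilot that beside DTT plus PVPP, with several grams per grind, identical timing and both buffers reset to pH 4.6. Assay the protein and run ordinary SDS-PAGE. Commit your 2D samples to the condition giving little color, sufficient protein and sharp bands.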